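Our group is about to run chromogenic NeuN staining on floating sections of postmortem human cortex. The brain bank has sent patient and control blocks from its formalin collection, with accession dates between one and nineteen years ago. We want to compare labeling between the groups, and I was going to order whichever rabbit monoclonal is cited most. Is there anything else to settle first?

Choose by performance in equally old tissue, since citations and clonality cannot predict that. Start with mouse monoclonal Abcam ab104224 at 1:5,000, which can label neurons after two decades in formalin. Rabbit monoclonal ab177487 works at around a year but may miss nearly all neurons from five onward. Experience varies among laboratories, so test your oldest and newest blocks first. Then match patients and controls for fixation duration, or adjust for it stain by stain, because NeuN, Iba1 and Nissl tend to fade while GFAP can darken.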